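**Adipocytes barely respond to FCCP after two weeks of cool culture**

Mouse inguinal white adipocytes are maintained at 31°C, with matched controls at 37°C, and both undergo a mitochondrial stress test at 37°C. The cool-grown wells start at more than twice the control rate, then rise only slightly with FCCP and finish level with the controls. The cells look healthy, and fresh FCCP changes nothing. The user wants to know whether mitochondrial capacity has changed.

**Likely cause:** The warm assay may be concealing extra capacity. At 37°C, cool-adapted cells appear to run almost flat out, and controls accelerate too. The basal difference of about 2.5-fold shows at either temperature, but the higher maximum may show only at 31°C.

**Fix:** Repeat the test at 31°C and at 37°C, including both groups each time. Allow about 90 minutes of CO2-free equilibration at the run temperature, and titrate FCCP from a 1 µM starting point in every condition. Subtract each well's rotenone/antimycin rate and normalize to DNA. Compare basal, maximal and spare respiration (maximal minus basal) within each run, testing each for an interaction between culture and assay temperature.

**Confirmation:** Look for more mitochondrial DNA per nuclear genome, more respiratory complex subunits, and faster ADP-stimulated respiration in isolated mitochondria. The effect is documented in only one laboratory, so measure its size yourself.

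**If no cells remain:** Report the elevated baseline, note that the maxima matched under conditions that can mask an increase, and withhold conclusions about capacity and reserve.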